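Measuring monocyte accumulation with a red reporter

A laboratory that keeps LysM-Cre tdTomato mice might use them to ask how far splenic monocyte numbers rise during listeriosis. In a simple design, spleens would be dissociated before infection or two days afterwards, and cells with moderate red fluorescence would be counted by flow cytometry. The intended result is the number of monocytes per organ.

Begin by identifying monocytes and neutrophils with antibodies, and find out whether red intensity distinguishes them at all. Prepare spleens from around three naive mice and three given the intended inoculum two days earlier. Apply a viability dye with antibodies to CD11b, Ly6C and Ly6G (1A8). Within live CD11b-positive cells, neutrophils are Ly6G-positive, while inflammatory monocytes lack Ly6G and are high in Ly6C. Only then compare their tdTomato distributions, keeping detector settings fixed and all signals on scale.

The reason for this precaution comes from a related strain. In C57BL/6 LysM-EGFP spleens, neutrophils outshine monocytes at rest, yet established systemic Listeria infection leaves them indistinguishable by brightness. That does not establish what tdTomato will do. A Cre-activated reporter is driven by a separate promoter, so even the resting difference needs testing.

If the distributions are distinct in naive and infected animals alike, draw a gate for each condition, verifying it by microscopy if imaging will follow. Until then, record red-only counts as myelomonocytic cells and take the monocyte number from the antibody gate.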